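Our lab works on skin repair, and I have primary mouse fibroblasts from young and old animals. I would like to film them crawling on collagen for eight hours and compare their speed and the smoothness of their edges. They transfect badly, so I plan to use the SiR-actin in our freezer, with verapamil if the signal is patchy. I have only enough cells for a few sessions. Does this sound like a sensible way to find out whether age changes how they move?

A quick comparison could credit age with ragged edges or altered movement that the stain produced. SiR-actin stabilises the filaments that crawling cells must turn over. In HeLa cells, 100 nM can cause blebs and aggregates in six hours, and adding verapamil can trigger blebs within one. Your two groups need not be equally sensitive.

I would buy SiR-XActin, a different probe that binds about 100 times more weakly. Add 0.5–1 µM without verapamil, wait about two hours at 37°C, and film without washing. Keep it in any fresh medium, or the signal will quickly fade.

Effects depend on cell type, and the evidence comes from the developers, so spend your first session on a ten-hour pilot with both ages. Find the lowest dose that outlines most cells. In transmitted light, compare speed, blebbing and circularity (4π × area / perimeter²) with solvent-only cells. Check the fluorescence for clumps and thickened fibres. If stained and unstained cells behave alike, use that dose for both ages.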